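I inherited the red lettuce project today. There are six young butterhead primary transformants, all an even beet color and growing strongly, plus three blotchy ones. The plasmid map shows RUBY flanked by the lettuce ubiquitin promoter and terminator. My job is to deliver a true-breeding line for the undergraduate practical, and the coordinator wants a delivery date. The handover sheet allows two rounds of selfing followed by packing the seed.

Selfed seed forms only when a plant's own pollen fertilizes its ovules, and a homozygote needs the insertion to come through both sides. That is my weak point. Evenly red plants with this cassette appear largely male sterile, however sturdy they are and however yellow their pollen. I should expect 0–50 selfed seeds apiece.

My first task, then, is to avoid losing the lines. I'll sow wild type in successive batches, dab its pollen on the stigmas as soon as flowers open, tag the heads and pick them a fortnight later. Other heads can self. The blotchy plants stay, since they generally seed and may give solid red offspring.

Crossing gives me no homozygotes, so I'll have to progeny-test whatever red selfed offspring I get. With one harmless insertion, the chance that n of them include no homozygote is (2/3)^n, about 4% for eight. Little is known here, and I can't assume homozygotes are recoverable.

I won't promise a date. I'll offer small hemizygous stocks, or a pink line remade with the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator, which is much likelier to supply a class.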